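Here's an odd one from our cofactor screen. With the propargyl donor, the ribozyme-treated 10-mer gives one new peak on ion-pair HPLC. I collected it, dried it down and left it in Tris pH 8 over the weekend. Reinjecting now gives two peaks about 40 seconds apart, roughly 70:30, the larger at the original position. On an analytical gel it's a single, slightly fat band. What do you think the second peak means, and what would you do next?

My best bet is a Dimroth rearrangement. If your product is N1-propargyladenosine, a weekend at pH 8 could convert some to the N6 isomer. That has the same mass but lacks the positive charge, which would explain both the retention shift and the fat band. Next likeliest is hydrolytic ring opening, especially if the ribozyme alkylates N3 or N7. An opened N3-propargyl adduct goes on to lose its formyl group, leaving a stable aminoimidazole that still clicks. Backbone cleavage would usually give a distinct shorter band.

First, co-inject with unmodified 10-mer to exclude loss of the modification, then collect both peaks for MS. Identical masses support rearrangement. A 10 Da drop (+28 Da from unmodified RNA) indicates ring opening with deformylation, and an 18 Da gain indicates opening alone.

Without MS, warm an aliquot at pH 9 and 37 °C and inject at zero, two and 24 hours, alongside one kept cold at pH 6. Growth of the second peak at the first's expense shows base-driven conversion, though either route could do that. To settle its identity, compare a nucleoside digest with an N6-propargyladenosine standard. The aminoimidazole nucleoside is easily missed at 260 nm, so look for it by LC-MS at m/z 296.13.

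For the next batch, lyophilise without heat and freeze in 10 mM sodium acetate at about pH 5.5, which should slow both reactions. Desalt before drying, as amine-containing fractions can drift in pH. I'd still count the donor as a hit, since it initially gave one clean product.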